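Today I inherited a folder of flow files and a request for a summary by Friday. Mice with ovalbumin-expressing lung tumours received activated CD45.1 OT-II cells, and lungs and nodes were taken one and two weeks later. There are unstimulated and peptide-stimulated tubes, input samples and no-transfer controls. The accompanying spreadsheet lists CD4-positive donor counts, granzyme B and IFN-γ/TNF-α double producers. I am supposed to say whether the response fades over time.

Transferred CD4 T cells are not necessarily CD4-positive after a week in a tumour. A large share can lack the marker, and those cells tend to be better killers and poorer cytokine co-producers. The spreadsheet could therefore miss donors and granzyme while flattering polyfunctionality. An apparent decline might just reflect more cells falling outside the gate.

I will check purity and CD4 in the input files, then rebuild the analysis from live singlets straight to CD45.1. The tumour-bearing no-transfer controls give me that boundary. Everything inside it is my denominator.

Only then will I split on CD4. I need the negative fraction, f, for every tissue and week, taken from unstimulated tubes since peptide can pull CD4 down. My table will show counts, granzyme and cytokines for all donors and each subset.

The old count divided by (1 − f) should match my new total. Overall frequencies should equal (1 − f) × the positive subset's frequency + f × the negative subset's frequency. I must ask whether anyone enriched for CD4 at harvest. If so, I can only label the results as describing CD4-positive donors.

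I also want evidence that the extra events are real T cells. They should have TCRβ, respond to peptide and lack CD8, B-cell, NK, myeloid and erythroid markers. Missing stains go into the next run, along with CD4 after permeabilisation to check internalisation.

Killing needs fresh cells. I would give each sorted subset equally mixed, differently labelled MHC-II-positive targets with ovalbumin or irrelevant peptide, at ten effectors per target for 16 hours. Percent killing is 100 × (1 − R/R₀), with R and R₀ the surviving ovalbumin-to-irrelevant ratios with and without effectors.

I cannot assume OT-II behaves this way, as the evidence covers just one specificity. Without stringently sorted input, I will also avoid claiming conversion.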